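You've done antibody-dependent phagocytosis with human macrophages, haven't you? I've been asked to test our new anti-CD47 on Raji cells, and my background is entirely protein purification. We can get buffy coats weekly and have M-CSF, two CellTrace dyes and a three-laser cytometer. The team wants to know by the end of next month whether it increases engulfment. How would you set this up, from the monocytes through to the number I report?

I haven't done bench work myself, but I'd use a two-hour flow assay. Isolate monocytes from buffy coat PBMCs by CD14 selection or adherence, then culture for seven days in RPMI with 10% FBS and 50 ng/mL M-CSF, feeding on day three or four. Lift with Accutase and gentle scraping.

Label macrophages and Raji with different CellTrace dyes, around 1 µM, and wash well. Mix 50,000 macrophages with 100,000 Raji in serum-free medium in ultra-low-attachment 96-well plates. Test antibody at 0.01 to 10 µg/mL in triplicate, alongside no antibody, matched isotype and rituximab as your positive control. Add a known CD47 blocker such as B6H12 if available, and check your antibody for endotoxin and aggregates.

After two hours at 37°C, chill, resuspend in buffer with EDTA and add viability dye. Stain for CD19 too, which flags Raji stuck outside. A cytochalasin D control shows the remaining background. Keep singlet gates generous because fed macrophages are larger.

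Report the percentage of live macrophages that are Raji-dye positive and CD19 negative. Your headline is the percentage-point increase over isotype at a prespecified dose, with a 95% confidence interval across donors.

Pilot one donor now, then run four to six more, freezing spare monocytes. If the team wants to separate blockade from Fc opsonisation, test an Fc-silent version with low-dose rituximab.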